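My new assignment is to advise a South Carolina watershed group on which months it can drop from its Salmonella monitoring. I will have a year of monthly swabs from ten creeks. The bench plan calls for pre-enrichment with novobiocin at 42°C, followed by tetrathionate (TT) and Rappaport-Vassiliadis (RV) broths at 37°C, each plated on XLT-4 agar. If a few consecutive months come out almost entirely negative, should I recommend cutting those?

A hasty calendar could cut months when Salmonella is present and the culture is failing. In southeastern US creek swabs grown this way, stopping at two negative broths can forfeit a fifth or more of the positives, and broth recovery changes with the season. I therefore need a plate that bypasses the broths, used by the same rule all year. At biosafety level 2, I will do the following.

1. I will shake each swab in 100 mL buffered peptone water with 40 mg/L novobiocin at 42°C for 20–24 hours.
2. I will move 1 mL into 10 mL TT and 0.1 mL into 10 mL RV, and incubate both at 37°C for 20–24 hours.
3. On the day of that transfer, I will also streak the pre-enrichment itself onto XLT-4, which spares me storing it until the broths are read.
4. I will streak both broths onto XLT-4 too, giving every plate 24–48 hours at 37°C.
5. I will purify suspect colonies and confirm them by Salmonella antiserum agglutination, using PCR or mass spectrometry for ambiguous ones.
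6. I will count an isolate from any route as a positive, log the route, and tabulate each month with and without the direct plate.

A dip that fills in once direct plates are counted is no reason to stop sampling.

The coordinator may ask, "Can we trust that extra plate to catch the rest, and what if it finds nothing either?"

It recovers some of what the broths lose, but how much still escapes is unknown, and it isn't established as a substitute for them. A swab negative by every route means "not detected." Modified semisolid RV also recovers some broth misses: it takes 0.1 mL pre-enrichment and 20–24 hours at 37°C, after which suspect growth goes onto XLT-4. Since the cuts depend on negatives, I will include it from the first month and base the calendar on all routes combined.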